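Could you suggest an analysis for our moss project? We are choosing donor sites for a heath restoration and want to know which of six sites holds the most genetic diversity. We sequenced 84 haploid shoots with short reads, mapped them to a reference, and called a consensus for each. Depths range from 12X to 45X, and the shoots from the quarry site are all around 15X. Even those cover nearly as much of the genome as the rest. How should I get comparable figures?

Choose your shoots by sequencing depth, and let each pair use every position called in both. Shallow genomes look too similar to the reference and to one another, however complete they are, so the quarry could rank last for purely technical reasons.

After masking doubtful calls, calculate each pair's differences divided by jointly called positions, counting invariant ones. Graph each shoot's depth against its distance to the reference and its mean distance to a fixed panel about equally related to all six populations. Put your minimum where the rise levels off, and average the distances among qualifying shoots in each population. Support for this approach comes from one insect species, so let your own graph decide, and check afterward that any leftover slope is small beside the population differences.

If the quarry misses the cutoff, report its diversity as a ratio to that of roughly 15X shoots from one well-sampled population, over identical regions.

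Resist keeping only positions called in all 84 shoots. The graph may flatten, but variable positions drop out first, and you could lose most of the diversity you came to measure.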